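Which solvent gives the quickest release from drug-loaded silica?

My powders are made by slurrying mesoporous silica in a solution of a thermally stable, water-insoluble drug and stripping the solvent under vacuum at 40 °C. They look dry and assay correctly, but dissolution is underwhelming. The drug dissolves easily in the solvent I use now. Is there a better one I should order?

Best answer: Most people would swap solvents first, but temperature can matter more. Cool evaporation probably lets the drug crystallize before it gets into the pores. Keep your solvent and loading, and distil at the normal boiling point with the system vented. A hot bath under vacuum still leaves the liquid cool. When the liquid has disappeared, pull below 10 mbar for 30 minutes. Evidence beyond fenofibrate is lacking, so compare non-sink dissolution of your hot and cool powders before cutting the drug content.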